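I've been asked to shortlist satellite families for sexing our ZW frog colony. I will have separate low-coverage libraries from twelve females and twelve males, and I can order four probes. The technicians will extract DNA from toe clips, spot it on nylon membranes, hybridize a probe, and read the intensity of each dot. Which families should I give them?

The readout is a dot of whole genomic DNA. Its intensity reflects total copy number, which is the same quantity the read counts estimate.

I would be wary of ranking by female/male abundance if I were choosing probes for chromosome spreads. There, a family with equal totals can still distinguish Z from W by where it sits. A membrane preserves no chromosome positions, so such a family would give matching dots in both sexes. Likewise, a W cluster swamped by autosomal copies in the reads will be swamped on the blot. The ordinary ranking is the right one for this job.

First, I'll divide the bases assigned to each family by the total bases analyzed in each library.

Second, I'll divide the female mean by the male mean and sort from highest to lowest. Families with no male reads go near the top, provided they are well represented in females.

Third, I'll look at the individual values. With twelve animals per sex, I can see whether a high mean reflects all the females or just one or two. I want a clear gap between the lowest female and the highest male.

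Fourth, I'll take the four best families that are abundant enough to give a measurable signal.

Fifth, I'll blot equal amounts of denatured DNA in duplicate from other adults of known sex. I'll include a blank and a dilution series to check background and linear range, and correct for loading with a reference probe on a matching membrane.

Finally, I'll set a cutoff between the male and female ranges and check it on coded samples, repeating any dots that fall near the boundary.

There is no reason to spend a probe on a family near 1. I'll order the four strongest consistently female-enriched candidates and hand over whichever separates the sexes most cleanly.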